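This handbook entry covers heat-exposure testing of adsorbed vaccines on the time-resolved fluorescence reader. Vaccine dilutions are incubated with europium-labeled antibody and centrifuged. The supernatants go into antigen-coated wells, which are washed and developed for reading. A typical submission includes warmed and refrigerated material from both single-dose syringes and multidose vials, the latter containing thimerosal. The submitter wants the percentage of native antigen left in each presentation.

1. Assign each presentation an unstressed 4 °C reference with identical antigen, adjuvant, buffer and preservative. This step matters most. Thimerosal stays in the supernatant and can lower peak binding and change the slope, so a syringe-based calibration could flatter the vials.

2. Dilute references and warmed samples identically and run them together, so corresponding wells receive equal preservative.

3. Fit each reference freely to counts = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Sharing parameters across presentations would conceal distortion.

4. Compare these curves and test antigen-free placebo dilutions. The suspected damage is to the coating or antibody, which a different detector would not prevent, but its extent with europium labeling needs checking.

5. Lock each reference's plateaus and slope for its own samples, and confirm that they fit. Midpoints are comparable only when shapes agree.

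6. Report 100 × reference EC50/sample EC50, because degraded vaccine needs proportionally more material to compete.

7. Require 80–120% recovery of known dilutions and relative standard deviations within 20% for each presentation, since performance may differ between them.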